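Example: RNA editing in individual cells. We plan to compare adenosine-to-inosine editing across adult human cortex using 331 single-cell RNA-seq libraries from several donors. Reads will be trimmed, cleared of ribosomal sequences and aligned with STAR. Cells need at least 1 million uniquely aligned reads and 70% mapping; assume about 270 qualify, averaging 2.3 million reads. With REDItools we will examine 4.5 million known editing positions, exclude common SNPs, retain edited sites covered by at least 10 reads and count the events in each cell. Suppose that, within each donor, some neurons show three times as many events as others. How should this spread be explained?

An event is counted only if the site is both edited and covered by ten reads, so first consider how far the reads stretch. Roughly, 2.3 million reads supply 200 to 300 million bases. Over perhaps 15 million bases of expressed mRNA, that gives at most about 15- to 20-fold coverage, much of it taken by abundant transcripts. Most known editing positions lie in Alu repeats, largely intronic, where average coverage will be below onefold. Only a small fraction of your 4.5 million sites will be assessable in any cell.

Detection is therefore far from saturation. Qualifying cells could easily range from 1 to 4 million reads, enough by itself to give about threefold differences in counts. Differences in library complexity and captured nuclear pre-mRNA add variation even at equal depth. Neurons may really differ in ADAR activity, but no such difference is needed to produce this spread, and comparing within donors removes none of these sampling effects.

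I would attribute the spread mainly to how many sites were adequately covered. Plot events against unique reads and against the number of catalogue positions reaching ten reads, edited or not. Then downsample to equal depth, check intronic fraction, and compare edited-read fractions at shared sites or an Alu editing index. Only differences that persist suggest different editing activity.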